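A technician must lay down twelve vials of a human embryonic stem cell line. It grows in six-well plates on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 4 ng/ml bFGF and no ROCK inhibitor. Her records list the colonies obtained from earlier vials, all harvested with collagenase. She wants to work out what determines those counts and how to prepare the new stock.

Most people would freeze clumps. Each colony arises from a surviving unit, so expected yield is N × p, the number of units frozen times their chance of establishing. Dissociation raises N and lowers p, paying off only if the rise outweighs the fall. That can happen on human mesenchymal feeders without added bFGF, where preserving clumps costs colonies. Her feeders, however, are mouse cells, on which isolated cells rarely establish without ROCK inhibitor. She should freeze collagenase clumps as usual and retain bFGF, which prevents differentiation on these feeders.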